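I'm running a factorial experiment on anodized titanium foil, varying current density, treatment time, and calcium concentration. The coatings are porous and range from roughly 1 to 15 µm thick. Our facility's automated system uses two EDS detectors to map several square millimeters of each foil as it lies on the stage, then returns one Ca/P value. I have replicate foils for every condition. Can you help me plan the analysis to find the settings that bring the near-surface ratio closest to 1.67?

A quick fit to those maps could select settings that make a calcium-poor coating while passing over good apatite. Viewed from above, rough anodized layers can show Ca/P up to about 0.5 higher than in section. That gap can change with the very settings you are varying, so it can pass for a factor effect.

Mapping more area improves precision, but the surface is still rough and the beam still mixes layers in your thinnest coatings. Use the outer layer of a polished section as your response instead.

Start by recording thin-film diffraction for every condition, dropping none because of its map. Section the foils perpendicular to their faces and support them upright in conductive resin. After grinding, polish with diamond and finish with colloidal silica. Take images to measure the layers and establish that the outermost material survived.

For each condition, collect at least three separate line profiles across your replicate foils, running from the titanium out through the coating. Work at 12 kV and 5,000–10,000×, with around three points per micrometer for thick coatings and ten for thin ones. Overlapping neighboring points do not count as repeats.

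The outer layer begins where titanium falls and calcium and phosphorus level off. Mark the surface where those two drop into resin, and average the 2 µm just inside it, discarding resin and void points. Stop short of the titania-rich layer wherever necessary. Your 1 µm coatings need a 0.5 µm window, and some mixing will remain.

For each profile, compute Ca/P = mean Ca atomic percent ÷ mean P atomic percent. Summarize each condition by its mean and spread, and then fit your factors.

Support for this procedure is limited to some agreement with diffraction, so test the best settings against your own patterns. Add infrared spectra, because carbonate can lift apatite above 1.67. Publish the map values as well, in case polishing removed soluble calcium.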